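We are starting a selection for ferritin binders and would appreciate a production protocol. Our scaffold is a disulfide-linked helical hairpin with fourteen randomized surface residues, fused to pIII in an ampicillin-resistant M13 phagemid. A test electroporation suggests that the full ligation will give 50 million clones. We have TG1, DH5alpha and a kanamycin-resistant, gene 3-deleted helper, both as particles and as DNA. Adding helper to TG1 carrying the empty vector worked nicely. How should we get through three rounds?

The empty vector cannot tell you how this library will behave. Heavily randomized disulfide-bonded domains may harm their host, and superinfection can then give titers several logs lower. Reinfection of producers through F pili is a possible cause. Plan on making particles in DH5alpha, which lacks those pili, unless step 2 shows that you need not.

1. Electroporate the ligation into TG1, count the independent clones, grow without helper and purify the pooled plasmid.
2. Superinfect small cultures of the library, the unmutated hairpin and a 1:1 blend. A blend yielding much less than half as much as the hairpin means that library cells suppress their neighbors. If the library itself yields well, stay with superinfection.
3. Otherwise, introduce helper DNA into DH5alpha, select on kanamycin and make that strain electrocompetent. Helper particles cannot infect it.
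4. Electroporate the pool into those cells, let them recover and plate dilutions. Expected coverage is 1 − exp(−T/N) for T transformants and N equally abundant clones. You need 150 million for about 95%, so combine cuvettes if necessary.
5. Grow the rest overnight in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Use 32°C, which tends to yield more than 37°C.
6. Remove the cells and titer on TG1. Look for 10^10 to 10^11 ampicillin-resistant units per mL, and over 1,000-fold fewer kanamycin-resistant units, which represent packaged helper.
7. Work out copies per clone as titer × volume / N. At those titers, 2.5 mL gives 500 to 5,000. Pan from buffered, blocked supernatant, omitting PEG as a precaution against aggregates.
8. Infect TG1 with each eluate, grow without helper, isolate the plasmids and go back to step 4.

Support for this approach is limited, and success would not prove reinfection, since both strain and helper delivery change. Sequence before and after packaging to detect lost diversity, and verify folding and display separately.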